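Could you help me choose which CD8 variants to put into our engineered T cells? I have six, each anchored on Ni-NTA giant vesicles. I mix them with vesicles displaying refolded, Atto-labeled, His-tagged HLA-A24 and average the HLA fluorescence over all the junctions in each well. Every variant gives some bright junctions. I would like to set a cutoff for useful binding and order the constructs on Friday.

Before setting a cutoff, image HLA vesicles alone at identical loading. Unlike many anchored proteins, refolded, labeled class I can bind itself across vesicles, making inactive variants look useful. Calculate R = I(contact) / [I(free A) + I(free B)] from background-subtracted means across at least three preparations. Values above 1, with a lipid dye near 1, indicate self-binding. Evidence comes from one laboratory, so check your own batch. Then mark the CD8 vesicles with another color and choose variants using only HLA–CD8 junctions, reporting HLA–HLA junctions separately.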